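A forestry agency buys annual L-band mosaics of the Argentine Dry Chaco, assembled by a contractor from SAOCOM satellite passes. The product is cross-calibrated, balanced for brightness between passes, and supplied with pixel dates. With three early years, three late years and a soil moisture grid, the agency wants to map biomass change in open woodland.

**1. Why might correcting for soil moisture and then averaging be inadequate?**

Passes differ in wetness, leaving bands of false change. The contractor's balancing can weaken the link between those bands and moisture, so regression may miss them. Averaging three years still retains a third of one year's offset.

**2. How can the agency identify the troublesome passes?**

It should calculate annual percentage change in linear power for all nine early–late pairs. Within overlapping windows several passes wide, it splits each map by days between acquisitions. Each segment gets three statistics: both outer quartiles and the fraction of wooded pixels above the all-pair median change. Any value outside that window's 10th–90th percentiles earns a flag. Areas flagged in most of their windows are masked from that pair.

**3. At one pixel, the early years keep three, three and zero pairs. What follows?**

Their backscatter and dates receive weights of ½, ½ and 0. These thresholds come from another region, so the agency should verify that bands fade while known clearings remain.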